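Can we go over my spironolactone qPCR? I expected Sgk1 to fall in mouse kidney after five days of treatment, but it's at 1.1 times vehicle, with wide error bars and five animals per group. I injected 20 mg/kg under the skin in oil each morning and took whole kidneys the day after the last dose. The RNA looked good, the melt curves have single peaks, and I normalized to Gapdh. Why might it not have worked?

My best bet is that you sampled after the blockade had worn off. Spironolactone and its active metabolites clear quickly in rodents, and Sgk1 mRNA responds within an hour or so. Oil may prolong absorption, but I wouldn't count on 24 hours of coverage, particularly once five days of treatment has raised aldosterone. Collect about four hours after the last dose instead.

There may also have been little signal to suppress. Aldosterone is fairly low on ordinary chow, and whole kidney dilutes the responsive distal nephron. Corticosterone drives Sgk1 too, so handling stress and time of day could explain the scatter. With five animals, you could easily miss a modest fall.

First, run your existing cDNA for Ren1, Fkbp5 and a second reference such as Rplp0. Higher Ren1 suggests the drug worked and the mice compensated, while Fkbp5 tracking Sgk1 points toward stress. The extra reference checks Gapdh, although your qPCR sounds fine.

Next time, give low-sodium chow for a week to raise the baseline, monitor weights, and harvest about eight per group at a fixed morning time, alternating treatments. A higher urinary sodium-to-potassium ratio after the first dose would confirm drug activity. If Sgk1 still won't move, test whether pretreatment blocks its induction two hours after an aldosterone injection, including a higher spironolactone dose such as 50 mg/kg.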